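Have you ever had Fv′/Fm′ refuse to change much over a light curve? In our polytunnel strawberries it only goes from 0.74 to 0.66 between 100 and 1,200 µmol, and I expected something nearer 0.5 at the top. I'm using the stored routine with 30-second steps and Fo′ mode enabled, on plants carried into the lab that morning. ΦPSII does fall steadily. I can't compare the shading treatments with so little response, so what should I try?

My best bet is that 30-second steps are too short. Fv′/Fm′ falls as non-photochemical quenching builds, which takes minutes, whereas ΦPSII also drops as soon as reaction centres close.

Your expectation may also be a little ambitious. Starting from an Fv/Fm of 0.80, a value of 0.66 corresponds to an NPQ of about 1, while 0.5 needs about 3, which sun-grown leaves may not reach at 1,200 µmol.

The quickest test is to dark-adapt a leaf for 30 minutes, measure Fv/Fm, then hold it at 1,200 µmol for 10 to 15 minutes with a saturating pulse every minute.

- If Fv′/Fm′ falls well below 0.66, timing was the problem. Pre-illuminate for 10 to 15 minutes at moderate light, then allow each step to stabilise, usually three to five minutes.
- If it stays put, check the light at the leaf with a quantum sensor. Stored intensities can be wrong if the fibre distance or lamp output has changed.
- If the light is right and NPQ reaches 2 or more with little change in Fv′/Fm′, check Fo′. Too large a zero offset makes it read low and inflates the ratio. Re-zero and compare with the calculated value, Fo′ = Fo/(Fv/Fm + Fo/Fm′). Weak far-red would lower the ratio, so it doesn't explain your result.
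- If all that checks out and NPQ levels off near 1, the response is real. Extend the curve to 1,800 or 2,000 µmol.

For the shading comparison, I'd use steady-state ΦPSII, NPQ and qL, since Fv′/Fm′ has a narrow range even when measured well. If full curves take too long, use one moderate and one high intensity on at least six plants per treatment. Match leaf age and alternate between treatments through the morning.

Measure in the tunnel if you can, because hours in a dim lab close stomata and deactivate photosynthetic enzymes, so waiting time can look like a treatment effect. Otherwise, bring plants in a few at a time.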